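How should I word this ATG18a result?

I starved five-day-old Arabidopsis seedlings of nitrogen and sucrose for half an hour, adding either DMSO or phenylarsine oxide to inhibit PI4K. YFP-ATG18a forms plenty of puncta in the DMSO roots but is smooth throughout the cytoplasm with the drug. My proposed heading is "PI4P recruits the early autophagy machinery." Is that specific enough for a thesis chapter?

For now, write "Phenylarsine oxide prevents detectable ATG18a puncta." A punctum appears only when enough molecules gather to outshine their surroundings. Protein on many small, stalled membranes can look soluble even if the bound amount has risen. To name the step, you need separate measurements of membrane association and ATG8 lipidation.

1. Collect unstarved, starved plus DMSO, and starved plus drug roots. Match the line, dose and timing to your images.
2. Homogenize in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes, reserve some total lysate, and centrifuge the remainder at 137,000 × g for 20 minutes.
3. Probe lysate, supernatant and pellet for ATG18a, ATG4 and ATG5, including the ATG12–ATG5 conjugate. The lysate shows whether abundance or conjugation changed.
4. Confirm that PIP2;7 is in the pellet and UGPase in the supernatant. Within each experiment, calculate relative association = (target/PIP2;7 in the drug pellet) ÷ (target/PIP2;7 in the DMSO pellet).
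5. Separate ATG8 from ATG8–PE on a 13% gel containing 6 M urea. The lipidated band is the one missing from an atg5 null. Keep your 30-minute harvest, since turnover lowers the band later. A time course with and without concanamycin A helps distinguish production from degradation.

Association well below one, with unchanged totals, supports impaired recruitment or retention. Values near or above one with less ATG8–PE suggest a block after binding, at or before lipidation. If both persist, suspect assembly. Lipidation does not prove normal initiation, since Arabidopsis can lipidate ATG8 without ATG13 or ATG9.

The pellet holds many membranes and possibly aggregates, so tiny stalled phagophores remain an inference. Flotation or detergent controls test aggregation, and immunoelectron microscopy tests location. Your drug also has other targets, and evidence that early proteins stay bound after PI4P loss rests on this inhibitor alone. Check viability, confirm depletion with a PI4P reporter, and seek genetic confirmation.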